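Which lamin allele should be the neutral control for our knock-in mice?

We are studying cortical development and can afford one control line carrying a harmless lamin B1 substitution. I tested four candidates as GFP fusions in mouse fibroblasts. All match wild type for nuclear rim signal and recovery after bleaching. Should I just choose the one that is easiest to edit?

Check that it is harmless first. Lamin B1's farnesyl anchor could keep an assembly-defective candidate fixed at the rim, letting it pass both your tests. That is documented only narrowly, in flies, but checking costs far less than a mouse line.

Make CaaX cysteine-to-serine versions of wild type and all four candidates. Repeat both measurements beside the originals at matched expression, comparing each candidate with the equivalent wild type. Choose one that matches in both backgrounds, ideally confirming assembly with purified protein. Leave CaaX intact in the mouse.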